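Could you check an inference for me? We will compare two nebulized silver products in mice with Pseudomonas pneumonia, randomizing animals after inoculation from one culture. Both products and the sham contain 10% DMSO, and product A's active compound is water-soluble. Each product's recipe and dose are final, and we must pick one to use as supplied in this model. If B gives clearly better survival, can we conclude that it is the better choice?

Uneven infection is the usual worry, but randomizing after a common inoculation covers that.

More interesting is the solvent present in every arm. A shared ingredient can alter one treatment more than another, and a sham cannot show this because it contains no drug. For reasons unknown, 10% DMSO appears able to remove most of the high-dose benefit of water-soluble silver compounds in this model. A's compound might therefore do better in water, and if you were ranking molecules, you would need to test it there against its own sham.

However, your recipes and doses are final. Whatever DMSO does to A in this experiment, it will also do whenever you use A, so it belongs in the result. Run the arms as planned, report the survival difference with its confidence interval, and choose B as the better product.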